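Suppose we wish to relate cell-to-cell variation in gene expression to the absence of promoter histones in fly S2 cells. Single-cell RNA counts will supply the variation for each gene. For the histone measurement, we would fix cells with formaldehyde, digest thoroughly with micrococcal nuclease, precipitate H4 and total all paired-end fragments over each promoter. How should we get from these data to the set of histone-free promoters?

In fixed S2 cells, many seemingly vacant promoters release short, histone-associated fragments that fade with heavier digestion. Coverage equals short fragments plus longer ones, and nucleosome-length fragments dominate the library. A low total therefore cannot establish absence. To see the short term, we must preserve it and scale it separately. Add a very light digest with at least tenfold less enzyme, precipitate H4 and sequence deeply. Select fragments under 140 bp and compute count × 1,000,000 / total short fragments. Remove promoters with peaks in this profile from the histone-free set before comparing expression variation.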